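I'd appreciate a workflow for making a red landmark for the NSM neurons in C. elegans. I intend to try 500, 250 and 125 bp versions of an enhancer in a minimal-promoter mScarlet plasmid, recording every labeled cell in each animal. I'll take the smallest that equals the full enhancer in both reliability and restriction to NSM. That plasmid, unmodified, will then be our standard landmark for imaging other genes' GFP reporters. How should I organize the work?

A straightforward deletion series will serve you well. The time to distrust one is when you want to infer that the discarded DNA plays no part in the original enhancer. With twk-16, for instance, the core remains dimly and broadly active, although the complete element cannot tolerate equal-length replacement of either flank.

What settles your case is that you will select a plasmid for both reliability and specificity, then use it unmodified. You will have measured the properties you depend on in the construct that has to deliver them, so there is no reason to add flank replacements.

1. Put the full enhancer and the three shorter pieces into the same site of your mScarlet vector, all facing the same way. Confirm each by sequencing.
2. Inject them at the same concentration, with a transformation marker that won't obscure the pharynx.
3. Keep three or more independent lines for each plasmid. Choose them on that marker alone, since picking attractive red patterns would flatter a poor fragment.
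4. Image animals of matched age under fixed settings, covering the stages at which you will need the landmark.
5. Calculate two proportions for every line: animals with NSM labeled, and animals with any other cell labeled, each divided by the number of transgenic animals examined.
6. Compare these with the full enhancer. Reject a fragment if it loses NSM labeling or gains other cells by more than the ordinary differences between lines. If all three fail, the full enhancer is your landmark.
7. Archive the winning plasmid with its map, noting that its promoter, enhancer orientation, spacing and cloning junctions must stay as tested.

Take the smallest fragment that passes and make that plasmid your lab's NSM marker.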